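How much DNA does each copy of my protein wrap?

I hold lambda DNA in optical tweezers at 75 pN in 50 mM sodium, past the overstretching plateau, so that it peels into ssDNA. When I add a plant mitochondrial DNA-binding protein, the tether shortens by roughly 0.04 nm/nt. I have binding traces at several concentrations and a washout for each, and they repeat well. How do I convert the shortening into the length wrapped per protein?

Don't convert it yet. The peeled strand usually stays attached, hanging slack beside the loaded one. If your protein links them, they share the tension and each stretches less, so the tether shortens without any wrapping. That could account for nearly your whole signal.

1. Fit bare ssDNA in your buffer to the extensible freely jointed chain, x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). At your salt, expect contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm.

2. Calculate the shortening from complete coupling. Here x(75) − x(37.5) is about 0.594 − 0.546, or nearly 0.05 nm/nt. Your value is close enough to make coupling the leading explanation, and partial coupling could explain the shortfall.

3. Repeat the measurement on a true single strand, which is the step that matters most. Attach both beads to one strand, digest the other with an exonuclease, and check that the bare tether follows the model. Add protein at 75 pN in the same buffer. If most of the shortening vanishes, it needed the second strand.

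4. Make sure the protein still coats that tether. Get koff from washout and kobs from binding at concentration c. Then kon = (kobs − koff)/c, and occupancy is c/(c + koff/kon). If binding is irreversible, try an oligomerization-deficient mutant, which also tests whether coupling needs oligomers.

5. Look for wrapping on the single strand at several forces, since tension suppresses it. Equilibrate at high force and fit a rapid release curve to separate L from p. Below about 10 pN, allow for lengthening as the protein disrupts secondary structure.

Your existing traces may still give useful rates, but matching rates on the two substrates would not validate the amplitudes. The evidence for coupling is indirect and not every protein bridges strands, so let step 3 decide for yours.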